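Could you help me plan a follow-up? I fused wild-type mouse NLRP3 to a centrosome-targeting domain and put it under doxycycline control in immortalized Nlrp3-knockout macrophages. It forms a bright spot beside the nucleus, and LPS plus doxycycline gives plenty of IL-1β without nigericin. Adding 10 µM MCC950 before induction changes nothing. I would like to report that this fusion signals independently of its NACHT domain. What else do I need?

Test inhibitors with other mechanisms before making that claim. Add CY-09 (1.5–6 µM) or oridonin (0.5–2.5 µM) 30 minutes before LPS and doxycycline, and compare IL-1β with vehicle about 11 hours later. MCC950 holds NACHT closed, and forced clustering probably loosens that conformation, so even pretreated wild-type protein can resist it. Use doses that spare a trimerized pyrin domain, which lacks NACHT, and verify your MCC950 on nigericin-stimulated, unfused NLRP3. If the other drugs work and a Walker A mutation, which disables ATP binding, silences your fusion, it still signals through NACHT.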